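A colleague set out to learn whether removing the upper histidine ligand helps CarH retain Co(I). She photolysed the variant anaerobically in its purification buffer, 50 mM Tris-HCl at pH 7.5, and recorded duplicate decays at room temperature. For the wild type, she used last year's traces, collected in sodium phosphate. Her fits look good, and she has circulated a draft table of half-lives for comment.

The table cannot yet isolate the histidine's effect, because the buffer changed along with the protein. Both forms of CarH lose Co(I) to Co(II) faster in Tris than in phosphate. The variant has therefore been handicapped, and a real benefit from the substitution could be hidden or appear reversed. Good duplicates offer no protection against this.

She should transfer both proteins into 50 mM sodium phosphate with 100 mM NaCl at pH 7.5, taking care to remove the Tris instead of merely diluting it. A parallel pair in Tris will show how much the solution contributes. All four samples need the same pH, ionic strength, temperature, degassing and illumination.

For each, she should confirm that loss at 388 nm accompanies growth at 475 nm. Where A(t) = A∞ + ΔA·exp(−kt) fits, she can tabulate ln(2)/k beside the conditions and compare proteins within each buffer.

No known factor will correct her existing numbers. Phosphate itself has not been proved inert, so those lifetimes should be presented as lower bounds on what each protein can achieve.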